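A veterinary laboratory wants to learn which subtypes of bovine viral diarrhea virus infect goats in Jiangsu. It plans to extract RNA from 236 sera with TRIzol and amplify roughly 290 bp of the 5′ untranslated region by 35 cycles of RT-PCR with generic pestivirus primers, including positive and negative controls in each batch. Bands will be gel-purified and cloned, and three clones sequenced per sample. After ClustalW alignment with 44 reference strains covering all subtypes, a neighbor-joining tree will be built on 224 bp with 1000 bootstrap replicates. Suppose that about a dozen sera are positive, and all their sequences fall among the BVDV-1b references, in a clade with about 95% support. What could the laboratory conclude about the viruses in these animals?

Let's follow the viral RNA. In serum it sits inside an enveloped particle, and TRIzol then releases it while inactivating RNases. Delays or thawing could lose weak positives, but would not turn one subtype into another. During copying it may acquire an occasional error, yet we would need many coordinated changes across 224 bp to move it into the wrong subtype. Three clones help us recognise those errors, and this region generally distinguishes 1b adequately, especially with 95% support.

Could our molecule have entered from the positive control or an earlier amplicon? Contamination would have to recur in about a dozen samples while sparing the negative controls. With those controls clean, that is unlikely, and we can readily compare the sequences with the control strain.

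We should also ask who gets copied. Generic primers target conserved sites, so they are unlikely to select only 1b, although three clones could miss a minority coinfection.

We can conclude that these goats, about 5% of those sampled, carried BVDV-1b RNA, and that 1b was the only subtype detected. That does not exclude rarer subtypes elsewhere in Jiangsu, establish a cattle source or distinguish transient from persistent infection.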